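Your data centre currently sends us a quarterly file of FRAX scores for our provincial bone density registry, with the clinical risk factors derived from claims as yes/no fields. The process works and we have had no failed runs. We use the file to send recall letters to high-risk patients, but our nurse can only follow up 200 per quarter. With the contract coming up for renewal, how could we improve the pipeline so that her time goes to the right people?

The most useful change would be a ranked list of untreated patients, using the dates and details that the yes/no fields discard. FRAX counts a vertebral fracture last month the same as a wrist fracture ten years ago, although near-term risk is very different.

Ask for fracture site, date and count, plus last osteoporosis drug dispensing, and remove anyone who has died, moved or recently been contacted. Put overdue denosumab patients first, because of rebound vertebral fractures, then untreated patients with recent hip, vertebral or multiple fractures. Fill the remaining places by FRAX, allowing for the extra risk that persists after some older fractures. For Canadian FRAX with BMD and fractures all over two years old, multiply major fracture probability by 1.3 after a clinical vertebral fracture or at least two fragility fractures, and hip probability by 1.7 only after at least two. A lone old hip fracture needs no adjustment.

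Before signing, test the ranking on an older file, with and without these approximate multipliers, to see whether its top 200 captures more subsequent fractures. Have the nurse check a sample of charts too, since follow-up claims can resemble new fractures.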